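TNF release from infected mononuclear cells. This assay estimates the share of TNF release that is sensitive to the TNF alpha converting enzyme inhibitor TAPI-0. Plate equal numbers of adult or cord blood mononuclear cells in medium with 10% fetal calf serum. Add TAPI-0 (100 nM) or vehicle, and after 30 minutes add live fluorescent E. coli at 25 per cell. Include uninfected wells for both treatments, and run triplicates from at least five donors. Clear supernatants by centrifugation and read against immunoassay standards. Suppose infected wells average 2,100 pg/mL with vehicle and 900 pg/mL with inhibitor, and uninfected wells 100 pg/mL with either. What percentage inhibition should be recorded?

We can first separate the release caused by infection from the baseline. With vehicle, that is 2,100 minus 100, or 2,000 pg/mL. With inhibitor, it is 900 minus 100, or 800 pg/mL. Each treatment has its own uninfected control, so the question is whether anything besides TNF shedding differs between the infected wells.

One possibility is that TAPI-0 changes bacterial uptake, giving the monocytes a weaker stimulus. For that to explain the result, we would need the effective stimulus to fall by something like 60%, and probably more if the response is near saturation. Both groups receive the same 25 bacteria per cell, and E. coli stimulates surface TLR4 without being swallowed. A brief pretreatment with 100 nM of a metalloprotease inhibitor is also unlikely to impair phagocytosis that much, whereas blocking cleavage of membrane TNF is its expected action. The bacterial fluorescence lets us check uptake, but we have no reason to adjust the number for it.

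We should also ask whether the immunoassay reads both groups alike. Serum and any proportional calibration error are shared, so they cancel in the ratio. Soluble TNF receptors might not cancel, since the same enzyme sheds them and they can mask TNF in some assays. However, many sandwich assays tolerate the receptor levels expected in these cultures, and extra masking in vehicle wells would make us slightly underestimate inhibition. It would not create the drop.

We should record 60% inhibition of infection-induced TNF release, calculated as 100 × (1 − 800/2,000). The uncorrected figure of 57% includes baseline release. We would calculate the corrected value for each donor and summarise adult and cord blood separately, describing it as the share sensitive to 100 nM TAPI-0, since that dose need not block the enzyme completely.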